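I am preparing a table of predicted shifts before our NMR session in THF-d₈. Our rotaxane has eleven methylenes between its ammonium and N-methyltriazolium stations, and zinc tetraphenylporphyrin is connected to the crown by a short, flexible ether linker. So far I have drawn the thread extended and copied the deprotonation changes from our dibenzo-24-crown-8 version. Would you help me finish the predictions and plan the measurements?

The flexible link to the porphyrin is what matters here. Even a short tether can turn, and eleven methylenes can curl back, so the porphyrin can reach the triazolium while the crown sits on the ammonium. This dication is probably your most compact state. Deprotonation opens it, costing the methyl more shielding than the incoming crown provides.

1. Replace the copied upfield N–CH₃ entry with a downfield change of approximately 0.6 ppm.
2. Enter about +1.5 ppm for the triazolium C–H, +0.7 ppm for the adjoining methylene and −1.2 ppm for the methylenes on either side of the ammonium. Use these to establish where the ring is.
3. Measure both states, watching for changes of 0.1–0.4 ppm in the middle of the spacer, which would suggest folding.
4. Switch your plain-crown version in the same solvent to check that its methyl still travels upfield.

Mark the methyl value as approximate. It comes from closely related compounds, and the proposed geometry relies chiefly on modeling.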